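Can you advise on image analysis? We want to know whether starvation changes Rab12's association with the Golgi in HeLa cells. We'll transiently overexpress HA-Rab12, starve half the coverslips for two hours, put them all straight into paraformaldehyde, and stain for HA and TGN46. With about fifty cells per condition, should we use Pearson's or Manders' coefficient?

Before choosing, consider what the pixels will contain. Your protein exchanges between a compartment and the fluid around it, and fixation captures it in both places. No coefficient can tell an attached molecule from a loose one in the same pixel.

Here the loose molecules are cytosolic Rab12, spread over and around TGN46. Pearson's may sit low in both conditions, while Manders' will depend heavily on your threshold. You could report little association and no starvation effect even if both are real.

The soluble excess of overexpressed Rab12 can cover its Golgi signal completely, and switching the tag to the other end won't uncover it. Removing the cytosol before you fix can. Labs have had mixed success, so first compare extracted and unextracted fed cells, with an untransfected control.

Use chilled 110 mM potassium acetate, 20 mM HEPES (pH 7.2) and 2 mM magnesium acetate. After two washes, permeabilize the live cells in this buffer with 40 µg/mL digitonin, on ice, for 5 minutes. Wash, soak for 5 minutes at fivefold strength, wash at normal strength, and fix.

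If the background clears and TGN46 keeps its shape, extract both conditions identically. Then measure mean HA intensity within a TGN46 mask across independent transfections, and describe it as extraction-resistant Rab12, since it won't give the fraction bound in living cells.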